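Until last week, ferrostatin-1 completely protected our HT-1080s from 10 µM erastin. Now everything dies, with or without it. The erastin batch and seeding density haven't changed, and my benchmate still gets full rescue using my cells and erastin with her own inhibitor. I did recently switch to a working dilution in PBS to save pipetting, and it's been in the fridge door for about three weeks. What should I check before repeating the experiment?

Check your ferrostatin-1 working dilution, which has most likely precipitated, stuck to the tube or oxidised. It is poorly soluble in PBS and doesn't keep in aqueous solution.

1. Run a small plate with 10 µM erastin plus 1 µM ferrostatin-1 from the PBS dilution, your DMSO stock or your benchmate's stock. Include vehicle and erastin-only wells, and read at 24 hours.
2. If your DMSO stock rescues, discard the PBS dilution and carry on.
3. If only hers rescues, dissolve fresh powder at 10 mM in anhydrous DMSO and store single-use aliquots in the dark at −20 °C or below.

To save pipetting, dilute the stock into a master mix of medium on the day and add it together with the erastin.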